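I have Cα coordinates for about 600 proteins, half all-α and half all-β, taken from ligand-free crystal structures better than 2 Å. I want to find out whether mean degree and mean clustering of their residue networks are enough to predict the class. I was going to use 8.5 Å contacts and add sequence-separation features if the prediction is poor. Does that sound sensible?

Helices and sheets differ clearly in these averages only over a short range of Cα cutoffs. Around 5.5 Å, contacts within helical turns form triangles that are scarce in sheets, which probably explains the contrast. At 8.5 Å both have plenty, and at 5.0 Å hardly any survive. A poor prediction from your plan would therefore say little about the averages themselves.

Hold off on extra features and scan 5.0–8.5 Å, moving by 0.1 Å up to 6 Å. Keep the backbone links. For every network, calculate mean degree as 2 × links/residues. For clustering, find the fraction of each residue's neighbour pairs that are linked, and average over residues.

Feed both values into a separate logistic regression for each cutoff. Let the training set decide the cutoff, then check accuracy for each class on families you withheld. Say how broad the successful band is, and expect it to be under an ångström. Your answer will apply to these two classes only, since mixed folds overlap both.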